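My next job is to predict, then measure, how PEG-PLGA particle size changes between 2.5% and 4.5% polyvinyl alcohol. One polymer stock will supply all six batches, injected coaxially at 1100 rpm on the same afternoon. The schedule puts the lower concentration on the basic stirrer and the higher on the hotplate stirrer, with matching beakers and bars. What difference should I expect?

The obvious worry is variation in the polymer solution, but a single stock takes care of that.

I'm less comfortable that each condition has an instrument to itself. A bias common to a set of repeats moves their mean and leaves their spread alone. People dating lineages from DNA run into this when narrow resampling intervals, all inherited from one processing pipeline, fail to cover the date from another.

My stirrers are two pipelines. Extra surfactant should shrink the particles modestly, perhaps by a tenth, but the hardware could enlarge, cancel or reverse that. I might even conclude that surfactant makes particles grow.

So I can't predict the outcome of this schedule. Two models at one setting can differ by about a third in particle diameter, probably from unequal agitation, and the scant evidence doesn't tell me which of ours would run larger. Neat triplicates won't acquit them, and neither will a 1/rpm estimate. I'll move all six batches to the basic stirrer, three per concentration, and keep the beaker, bar and needle unchanged.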